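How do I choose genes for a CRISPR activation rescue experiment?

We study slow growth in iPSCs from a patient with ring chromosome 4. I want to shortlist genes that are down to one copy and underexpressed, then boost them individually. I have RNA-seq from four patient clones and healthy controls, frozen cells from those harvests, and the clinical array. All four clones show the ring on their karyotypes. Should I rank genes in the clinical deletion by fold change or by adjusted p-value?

Before ranking, establish which genes are actually at one copy in each clone. An iPSC ring can lose much more than the patient's original deletion while still appearing in every metaphase. Your clinical array and karyotypes cannot exclude that, so you could be trying to rescue a growth defect acquired in culture.

Put DNA from those frozen harvests on a copy-number array with SNP probes. Compute mean copies from each segment's log2 ratio L as C = 2 × 2^L, and calibrate with regions of known copy number. Accept a one-copy call only when C matches one within noise.

Choose clones whose profiles match the patient's. Set aside those with new losses, mixtures or gains, including gains on other chromosomes. Also set aside any with two fully homozygous copies of chromosome 4, since they have replaced the ring and regained your candidate genes.

Then filter the confirmed one-copy genes by adjusted p-value and rank by fold change. Repeat the array on the rescue cultures themselves. Stability cannot yet be predicted for a given clone, and spontaneous replacement of the ring could look like a successful rescue.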